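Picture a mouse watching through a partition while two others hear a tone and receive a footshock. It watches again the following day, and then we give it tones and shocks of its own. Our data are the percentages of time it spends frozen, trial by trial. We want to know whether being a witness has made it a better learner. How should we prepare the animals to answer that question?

An observer's freezing depends on how it has been living as well as on what it has seen. In C57BL/6J mice, isolation beginning only 24 hours before observation reduces freezing, chiefly once the observer's own conditioning is under way. We do not know why.

You might have predicted the reverse. After all, researchers use brief isolation to raise social motivation, and companions can buffer fear. Follow that reasoning here, though, and you weaken the learning you came to measure.

So establish groups of about four, apart from the demonstrators, two to four weeks ahead. When you change cages, move everyone together. After the first session, send each observer home to the same companions. After the last, allow only about a quarter of an hour alone before testing. Treat your controls identically, but let their demonstrators hear tones without shocks.

This advice rests on slender evidence from young animals, and it does not appear to hold for BALB/cJ mice. To check your own colony, include observing and control mice under both housing conditions, and test the interaction.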